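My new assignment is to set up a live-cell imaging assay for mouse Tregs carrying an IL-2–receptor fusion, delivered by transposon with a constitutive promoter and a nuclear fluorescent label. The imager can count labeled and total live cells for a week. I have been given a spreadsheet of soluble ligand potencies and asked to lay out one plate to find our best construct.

Above all, I must give weak ligands wells, each with several linkers. Permanent attachment to the receptor can invert the spreadsheet's order, leaving a potent variant near starvation while an attenuated one keeps signaling. Changing the delivery method and instrument does not remove that risk. I will image without cytokine, include fed and starved controls, and rank by the labeled fraction on day five relative to day one, then confirm with Bcl-2 and dye dilution. The reversal is thinly documented, so strong ligands stay on the plate too.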